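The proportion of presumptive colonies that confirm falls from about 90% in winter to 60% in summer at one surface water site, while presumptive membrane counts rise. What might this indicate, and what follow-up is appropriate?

The likeliest explanation is a summer increase in non-target organisms that mimic your target. Assuming this is a coliform or E. coli test, Aeromonas is the first suspect, particularly on lactose-based media, because it multiplies in warm, nutrient-rich water. Crowding may contribute by obscuring colours and causing mixed picks.

There may be a real increase in the target too. At those confirmation rates, any rise in presumptive counts beyond 1.5-fold means confirmed counts have also risen.

I would follow up in this order:

1. Recalculate the existing results as confirmed counts, using each sample's own confirmation rate. Check how many colonies were tested, since nine out of ten against six out of ten could easily be chance, whereas a pattern across many samples is persuasive.
2. Compare other sites processed in the same runs. If they also dropped, review medium lots, incubator records and analyst changes. Check this site's transit times and arrival temperatures as well.
3. Identify 20 to 30 non-confirming isolates from several samples. Oxidase is the quickest check, as Aeromonas is positive and coliforms are negative. Test from non-selective agar, because acid from lactose fermentation can give false negatives, then use MALDI-TOF or a biochemical panel.
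4. Filter several volumes, such as 10, 1 and 0.1 mL, aiming for 20 to 80 colonies. If confirmation improves on sparser membranes, crowding is responsible and smaller volumes should fix it.
5. Confirm at least ten randomly chosen presumptive colonies per sample through summer. Where there are distinct colony types, count and confirm each separately.
6. If confirmed counts are up, compare E. coli and enterococci with rainfall, flow and temperature, and sample upstream around livestock access, bird roosts and outfalls. A rise in total coliforms alone often reflects environmental growth.

If false positives remain troublesome, trial a more specific method alongside yours, such as Colilert-18, or TBX at 44 °C for E. coli alone. Meanwhile, report confirmed counts and avoid applying one correction factor all year.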